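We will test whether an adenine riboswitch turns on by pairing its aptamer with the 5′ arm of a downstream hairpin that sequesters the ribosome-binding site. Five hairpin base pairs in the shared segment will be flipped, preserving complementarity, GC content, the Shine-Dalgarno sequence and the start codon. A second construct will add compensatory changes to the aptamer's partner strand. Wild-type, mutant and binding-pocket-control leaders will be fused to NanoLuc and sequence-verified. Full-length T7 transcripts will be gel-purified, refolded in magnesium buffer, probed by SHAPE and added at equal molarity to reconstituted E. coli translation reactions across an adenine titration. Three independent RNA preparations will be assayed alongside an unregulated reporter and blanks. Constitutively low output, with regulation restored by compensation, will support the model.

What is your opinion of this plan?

Because the shared segment has two possible partners, I first trace what each construct can pair with. Changing only the hairpin's 5′ arm would weaken both structures and could expose the ribosome-binding site. Here, though, whole base pairs are flipped, so the hairpin should still close while pairing with the aptamer is lost. The model therefore does predict constitutively low output, and changing the aptamer's partner strand should restore the competition.

Next I ask whether the mutant could be dim for another reason. Preserving GC content does not preserve stacking energy exactly, and new bases near the Shine-Dalgarno sequence could alter initiation. Either would confound a comparison with wild type alone. However, the compensated construct carries the same flipped hairpin and initiation region, so restored regulation would show that those changes had not simply locked translation off. SHAPE provides a separate check for an unintended fold.

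Compensation could itself disturb the aptamer, since pairs next to the adenine pocket can contribute tertiary contacts. That might weaken or prevent rescue even if the model were right. It would be unlikely to create a convincing rescue falsely, though, and you claim support only if regulation returns. The titration also allows recovery to be seen at a shifted adenine concentration.

I then consider whether refolded RNA is a fair substitute for a nascent transcript. That would trouble me for a switch acting through transcription termination, but a hairpin controlling ribosome access can plausibly switch after synthesis, and the wild-type leader tests this directly. Equal amounts of purified RNA remove differences in transcription, and the reconstituted system limits degradation. The unregulated reporter and binding-pocket control would expose adenine effects on translation or NanoLuc unrelated to aptamer binding.

I would go ahead as planned. I am fairly confident that low output followed by restored regulation would support the proposed pairing under these conditions, and I see a greater risk of an inconclusive rescue than of a misleading positive result.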